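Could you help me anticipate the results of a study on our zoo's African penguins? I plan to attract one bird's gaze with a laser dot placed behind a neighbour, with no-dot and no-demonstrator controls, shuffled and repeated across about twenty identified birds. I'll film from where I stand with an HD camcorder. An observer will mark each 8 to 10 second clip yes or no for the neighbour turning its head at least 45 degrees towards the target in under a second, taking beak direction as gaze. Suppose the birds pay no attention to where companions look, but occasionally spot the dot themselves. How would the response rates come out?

Your three conditions separate the possible reasons for turning. No-dot trials capture spontaneous head movements, no-demonstrator trials add the chance of seeing the dot directly, and test trials add the companion's gaze. If that gaze is ignored, the last addition contributes nothing.

Could the rates depend on who scores the clips? Observers may disagree over a turn near 45 degrees, but a penguin's beak is a clear pointer, and a quick swing of that size is usually obvious in HD video. With one fixed rule throughout, a stricter or more lenient scorer would shift all three conditions together. Creating a false gaze effect would take consistently favouring test clips, and such a coarse, explicit criterion leaves little room for that.

You should therefore see similar, fairly low response rates in the test and no-demonstrator trials, with both somewhat above the no-dot rate. That gap reflects birds spotting the dot themselves, and if they do so rarely, it may be too small to reach significance with twenty birds.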